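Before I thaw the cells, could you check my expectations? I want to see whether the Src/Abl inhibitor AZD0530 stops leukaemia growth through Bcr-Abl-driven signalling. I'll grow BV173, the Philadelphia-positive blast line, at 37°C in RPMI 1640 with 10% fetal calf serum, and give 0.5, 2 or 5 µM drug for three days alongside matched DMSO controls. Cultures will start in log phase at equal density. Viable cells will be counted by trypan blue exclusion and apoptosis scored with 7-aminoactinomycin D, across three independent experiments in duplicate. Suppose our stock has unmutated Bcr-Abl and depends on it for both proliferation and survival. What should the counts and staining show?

The obvious expectation is fewer viable cells and more death as the dose rises. AZD0530 inhibits Abl as well as Src-family kinases, and your cells need Bcr-Abl both to divide and to survive. Reducing its activity should weaken STAT5, ERK and Akt signalling, slow entry into S phase and then trigger apoptosis.

What could undo that? A resistant kinase domain or an independent survival pathway could, but you have excluded both. Too little active drug is the next possibility, since serum binding and competition from cellular ATP make kinase inhibitors weaker in cells than against purified enzyme. However, this compound inhibits isolated Abl at roughly tens of nanomolar, and your top dose is around a hundred times that. The effect at 0.5 µM may be partial, but 2 and 5 µM should be effective. Three days is also long enough for the controls to double roughly twice and for dying cells to become permeable to your dyes. Matched DMSO accounts for the solvent.

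Could Src inhibition contribute? It could, particularly as Src-family kinases cooperate with Bcr-Abl, but it would push both readouts in the same direction. It matters when you assign the effect to a particular kinase, for which you would need signalling measurements such as phospho-Bcr-Abl and phospho-Src, but it does not alter the prediction.

So the straightforward expectation holds. The DMSO cultures should expand with little staining, while treated cultures show a dose-dependent fall in trypan blue-excluding cells and a rise in the 7-aminoactinomycin D-positive fraction. Slower growth may appear before much death does. By day three, the difference should be clearest at 5 µM, where viable counts could even fall below the number seeded. Go ahead and thaw them.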